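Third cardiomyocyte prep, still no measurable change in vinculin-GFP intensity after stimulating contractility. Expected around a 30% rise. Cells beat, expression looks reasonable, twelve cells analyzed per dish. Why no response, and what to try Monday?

My best bet is that the measurement is hiding a local change. Vinculin is recruited to loaded adhesions and junctions from a cytoplasmic pool, so whole-cell intensity can stay flat even when those sites brighten. More cells won't fix that.

These are the causes I'd consider, in order:

- The signal is being averaged away. Reanalyze your existing images with masks on individual adhesions, subtract local background, and compare the same sites before and after. Measure area and integrated intensity too, since adhesions can grow without brightening, and score cell junctions separately.

- The stimulus isn't increasing force. Beating doesn't establish that, and faster beats aren't necessarily stronger. Measure shortening in brightfield movies at 50 frames per second or more. If it doesn't increase, replace or titrate the stimulus.

- The adhesions are already heavily loaded. This is plausible on glass or plastic. Relax the cells first, or plate on gels near 10 kPa.

- Expression or timing is masking recruitment. Favor dim cells, where free vinculin-GFP contributes less background, and follow them for at least 30 minutes.

On Monday, run three dishes at 37°C with identical settings and focus lock: vehicle, your stimulus, and 10 to 20 µM para-nitroblebbistatin followed by washout. Avoid ordinary blebbistatin, which is phototoxic under GFP illumination. Record a ten-minute baseline, then a short burst every five minutes for an hour, comparing frames between beats so motion doesn't affect intensity. Wash out the inhibitor after 30 minutes.

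If vinculin falls with inhibition and recovers, your reporter and analysis work. A flat response despite stronger contraction then suggests a ceiling, so move to softer gels. If beating stops but vinculin doesn't budge, fix treated and control dishes and stain for endogenous vinculin in untransfected cells. A response there implicates the construct or its expression level.

Also check where the 30% came from. A figure from another substrate, cell maturity or treatment duration may not apply to your cells.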